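Responders differ in threshold, so a test tuned to one can score another as a blank.

An antibody recognises a receptor variant clearly on donated immune cells, but hardly marks engineered cells bearing the same variant. They probably display too little receptor, and risk being classed as lacking that variant.

On gels, hydrogenase complexes stain only when supplied with hydrogen. A dilute supply reveals some, while others need a richer one, probably for activity or reactivation, and so seem never to have assembled.

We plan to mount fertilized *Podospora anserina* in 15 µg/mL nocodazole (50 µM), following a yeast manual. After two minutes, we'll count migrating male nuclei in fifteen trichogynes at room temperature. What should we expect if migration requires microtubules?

Again a customary setting meets a new target, which may fall short of responding.

| Setting | Weak responder | False reading |
|---|---|---|
| Donor-cell stain | Engineered cells | Variant absent |
| Dilute hydrogen | Demanding complex | Not assembled |
| Yeast dose | Fungal bundles | Microtubules unnecessary |

Nuclei may therefore keep moving on surviving tracks. The shared pattern doesn't explain why, or predict the dose.

Learn that separately: *Podospora* bundles can resist 175 µM, and rapid removal can take about 350 µM. Labs disagree, so check. From a 33 mM stock, titrate tubulin-GFP trichogynes between 30 and 350 µM, with DMSO-matched controls. Count nuclei at the lowest dose that eliminates bundles within two minutes.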